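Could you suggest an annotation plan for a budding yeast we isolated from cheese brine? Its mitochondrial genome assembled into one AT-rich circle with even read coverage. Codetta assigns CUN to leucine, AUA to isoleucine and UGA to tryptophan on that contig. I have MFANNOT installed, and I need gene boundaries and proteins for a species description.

The usual first move is to run MFANNOT with the organism's own code and keep its proteins, and that is right here. Trouble arises with yeasts that call for table 3, because that setting allows AUA starts and pushes gene boundaries upstream. They need coordinates from table 4 and a separate translation. Your codon assignments, including leucine at CUN, already match table 4. Run once with `-g 4`, use the resulting coordinates and proteins, and give the starts and intron boundaries their normal inspection against curated homologs.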